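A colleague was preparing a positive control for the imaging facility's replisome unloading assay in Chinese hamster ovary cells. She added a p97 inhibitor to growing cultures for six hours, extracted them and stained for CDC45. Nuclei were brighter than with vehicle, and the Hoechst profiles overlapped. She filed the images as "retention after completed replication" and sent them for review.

The caption is premature. In human cells, p97 inhibition seems to stop every phase simultaneously, so profiles can overlap while stalled forks hold CDC45. Check whether hamster cells do likewise.

Give 10 µM EdU for half an hour before dosing, fix a starting sample, wash, and chase in inhibitor or vehicle for three and six hours. Compare how far the DNA content of undivided labelled cells shifts towards 4N. If vehicle cells advance and treated cells lag, the brightness cannot be assigned solely to completed replication.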